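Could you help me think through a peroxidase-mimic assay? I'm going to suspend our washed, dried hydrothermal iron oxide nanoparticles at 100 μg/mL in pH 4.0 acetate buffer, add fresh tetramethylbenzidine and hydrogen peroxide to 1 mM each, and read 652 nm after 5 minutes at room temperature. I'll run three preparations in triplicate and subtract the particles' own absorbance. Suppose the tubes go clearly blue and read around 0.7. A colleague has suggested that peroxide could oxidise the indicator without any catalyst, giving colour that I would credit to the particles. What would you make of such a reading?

I'll start by turning the colour into an amount. With an extinction coefficient of about 39,000 per molar per centimetre and a 1 cm path, 0.7 corresponds to roughly 18 μM blue product in five minutes. That is substantial oxidation, with plenty of both substrates left.

Could peroxide do that alone? It is a strong enough oxidant, but its uncatalysed reaction with tetramethylbenzidine is very slow, which is why the two can be supplied together in ready-made substrate solutions. At 1 mM, pH 4 and room temperature, with fresh reagents, I would roughly expect a few hundredths of an absorbance unit at most. The background would need to be tens of times greater to explain your reading.

The method was developed for horseradish peroxidase, so I ask what it assumes about the catalyst. The enzyme is soluble, practically colourless at working concentration and too scarce to act as a bulk oxidant. Your particles absorb and scatter light, but you subtract that, and scattering would not turn a brown suspension clearly blue. They also contain iron that could dissolve or oxidise the indicator directly. However, washing removes most soluble precursor, and crystalline iron oxide dissolves and reacts slowly in mild acetate buffer. I doubt either route would supply much of this signal within five minutes in a freshly made suspension.

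I would read 0.7 as real peroxidase-like activity of your particle preparations under these conditions. A particle-free tube containing indicator and peroxide is an easy way to show your colleague the size of the background, and I expect it to remain almost colourless.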